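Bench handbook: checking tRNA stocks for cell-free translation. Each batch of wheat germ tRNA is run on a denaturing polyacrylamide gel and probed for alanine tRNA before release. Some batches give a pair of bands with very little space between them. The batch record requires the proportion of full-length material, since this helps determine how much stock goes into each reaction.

1. Leave close bands unlabeled initially, because their order need not follow length. Threonine tRNA from starved Trypanosoma brucei runs higher on 8% polyacrylamide/7 M urea when its three-nucleotide CCA tail is missing. Wheat tRNA needs its own test.
2. Deacylate an aliquot with mild alkali, since attached amino acids block tail ligation.
3. Ligate an adapter using a splint requiring complete CCA, so that only intact molecules shift.
4. Blot beside an unligated control to see which band moved.
5. Confirm tail loss by sequencing, then record intact/(intact + trimmed).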